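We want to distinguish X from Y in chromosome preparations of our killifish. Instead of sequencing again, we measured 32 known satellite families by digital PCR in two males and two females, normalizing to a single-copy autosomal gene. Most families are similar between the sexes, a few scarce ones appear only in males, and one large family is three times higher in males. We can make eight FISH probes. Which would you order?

Pick four highly or moderately abundant families whatever their ratios. Digital PCR sums copies across the genome, so autosomal arrays can drown out a Y block, and different positions on X and Y go unseen.

Use the other four for biased families, starting with the largest but leaving room for your scarce male-only ones, which could be Y-exclusive. Your threefold candidate deserves a slot, although even that big excess could be a variable autosomal cluster.

The even split is only a rule of thumb. Compare signal locations in several fish of each sex.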